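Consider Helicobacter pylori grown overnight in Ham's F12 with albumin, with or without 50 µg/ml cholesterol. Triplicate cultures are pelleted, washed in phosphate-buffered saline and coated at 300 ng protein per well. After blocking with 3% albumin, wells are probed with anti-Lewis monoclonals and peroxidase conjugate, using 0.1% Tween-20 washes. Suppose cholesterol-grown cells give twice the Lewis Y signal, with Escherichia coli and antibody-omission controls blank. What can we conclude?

Let's imagine that our twofold difference proved misleading, and trace where that could have happened. The blank controls exclude general antibody sticking, but neither tells us what cholesterol does to a well coated with H. pylori.

We might first suspect carryover, since 50 µg/ml is far above cholesterol's solubility in water and some could pellet with the cells. To fool us, that residue would have to double the binding of a carbohydrate-specific antibody. Yet we have washed the cells, diluted them for coating, blocked with albumin and washed repeatedly with Tween, all of which reduce loose sterol. Cholesterol bears no resemblance to Lewis Y, and a deposit would more readily mask the antigen than expose it. Cholesterol that the bacteria take up and glucosylate could change antigen presentation, but that belongs to the biological effect we are testing. Adding cholesterol to cold control cells just before washing would check carryover, and we would expect little change.

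Next we look at coating, because equal protein added need not mean equal material retained. We would need twice the retention, or a twofold loading error from leftover albumin. With the same organism, the same albumin in both media and identical washing, a difference that large is possible but unlikely. Parallel wells probed for an unrelated H. pylori antigen would reveal it.

So we can reasonably conclude that growth with cholesterol increases antibody-accessible Lewis Y, giving about twice the signal per unit of protein coated. We cannot yet say whether the cells make more antigen or display it better, and a lipopolysaccharide immunoblot would help separate those possibilities.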